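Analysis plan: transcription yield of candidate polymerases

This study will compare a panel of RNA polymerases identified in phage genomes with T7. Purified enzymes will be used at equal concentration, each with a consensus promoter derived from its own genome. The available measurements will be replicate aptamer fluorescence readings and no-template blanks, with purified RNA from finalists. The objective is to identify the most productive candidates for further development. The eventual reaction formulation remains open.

A ranking made solely in T7 buffer could label productive enzymes as poor. Candidates with a sharp optimum near pH 6.5 may be undervalued by a factor of about two to six, and extending only to neutrality may recover little.

No candidate will therefore be ranked or excluded until it has been assayed at pH 6.5. The initial screen will pair 40 mM MES at 6.5 with HEPES at 7.5, verified in complete reactions at 37 °C. We will add 6.0 and 8.0 if material permits. Weakly active candidates will receive a half-unit titration from 6 to 9, extended if the maximum lies at a boundary.

All samples will be read in a common neutral dye buffer. The primary score will be the candidate's greatest mean blank-subtracted signal divided by T7's greatest. Finalists will be judged at the intended transcript length by purified mass multiplied by full-length fraction.

Because prior evidence is narrow, we will assume no prevalence for acidic optima and report every enzyme's pH response.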